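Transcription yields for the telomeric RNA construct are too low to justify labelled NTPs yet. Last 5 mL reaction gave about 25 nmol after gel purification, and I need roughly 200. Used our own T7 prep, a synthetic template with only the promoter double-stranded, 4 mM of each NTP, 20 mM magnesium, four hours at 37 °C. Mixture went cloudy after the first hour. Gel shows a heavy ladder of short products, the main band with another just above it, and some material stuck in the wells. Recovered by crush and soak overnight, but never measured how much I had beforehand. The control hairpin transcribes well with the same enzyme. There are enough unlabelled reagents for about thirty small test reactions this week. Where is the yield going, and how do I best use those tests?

My best bet is abortive initiation, given the heavy ladder, followed by quadruplex aggregation in the wells and poor gel recovery. The control clears the enzyme. The cloudiness is almost certainly magnesium pyrophosphate, which drains magnesium, and the upper band is probably N+1.

I'll run 25 µL reactions and quantify full-length product against a known amount of purified RNA, carrying the best condition forward each round.

1. Four reactions compare the current conditions with and without inorganic pyrophosphatase at about 2 U/mL, in duplicate.

2. Nine cross 4, 5 and 6 mM of each NTP with magnesium at 4, 12 and 20 mM above total NTP.

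3. Six cross 0.3, 1 and 2 µM template with normal and doubled T7, looking for more product relative to the ladder.

4. Four compare partial and fully duplex templates, if I can get the strand in time, with and without 10% DMSO. I'll exclude potassium and minimise sodium throughout, since both promote quadruplex folding.

5. Three compare 30, 37 and 42 °C, sampled at two, four and six hours.

6. The last four repeat the winner twice, repeat the original once and check scaling at 0.5 mL.

Recovery needs no new reactions, so I'll check it first by taking 1 nmol of purified RNA through another gel and soak. Below about 60%, I'll switch to electroelution. Before loading, I'll dissolve the precipitate with excess EDTA, desalt and heat in formamide. If that clears the wells and strengthens the main band, the stuck material was product.

If the ladder persists, I'll redesign the start, because early uridines encourage abortion. A well-transcribed leader followed by a hammerhead ribozyme preserves the native end, and two 2′-O-methyl residues at the template's 5′ end should reduce N+1.

A fourfold gain gives 200 nmol from 10 mL, which I'll confirm through purification before buying labelled NTPs. If I only double the yield, 20 mL still gets me there.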